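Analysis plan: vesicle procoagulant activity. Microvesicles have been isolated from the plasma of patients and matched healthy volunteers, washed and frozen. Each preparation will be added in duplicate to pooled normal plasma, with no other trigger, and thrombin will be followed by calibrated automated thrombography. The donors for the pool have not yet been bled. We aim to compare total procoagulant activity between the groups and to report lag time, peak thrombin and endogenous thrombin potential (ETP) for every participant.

We will block the pool's tissue factor pathway inhibitor (TFPI) with antibodies before adding vesicles. TFPI damps this weak trigger so much that most healthy samples may not return to baseline within 90 minutes, even without corn trypsin inhibitor or added phospholipid. Unfinished curves give no ETP, and their peaks are overestimated because the alpha-2-macroglobulin correction is missing. Late curves also repeat poorly, and excluding them would remove the bottom of our range.

1. We will draw the pool into citrate tubes chosen for low contact activation, such as Sarstedt Monovette 0.106 M, to keep blanks flat. Each donor's first tube will be discarded.
2. Blood will be spun at 2,000 g for 15 minutes at room temperature. The plasma will be pooled, spun again and stored in aliquots at −80°C.
3. On each assay day, thawed plasma will receive inhibitory anti-human TFPI antibodies for 15 minutes at 37°C. We will titrate against weak samples and blanks, starting at 100 µg/mL.
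4. Wells will contain 70 µL treated plasma, 10 µL vesicles and 20 µL Tris-buffered saline with 0.5% albumin. Calibrator wells will use identically treated plasma. We will omit corn trypsin inhibitor, which suppresses the vesicles' contact-pathway signal, and phospholipid, which masks group differences.
5. After 10 minutes of warming, we will add calcium and fluorogenic substrate and record for 90 minutes.

A batch will be accepted only if treated blanks stay flat and healthy-donor curves finish. Peak will be the primary measure, since ETP tends to separate samples less. Tissue factor dependence will be tested by preincubating vesicles with a blocking antibody and looking for a longer lag, alongside a known positive control.

Evidence for this approach is limited, especially for tube choice, so these batch checks are mandatory. Results will describe isolated vesicles with a natural brake removed and will not be used to predict individual thrombosis.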